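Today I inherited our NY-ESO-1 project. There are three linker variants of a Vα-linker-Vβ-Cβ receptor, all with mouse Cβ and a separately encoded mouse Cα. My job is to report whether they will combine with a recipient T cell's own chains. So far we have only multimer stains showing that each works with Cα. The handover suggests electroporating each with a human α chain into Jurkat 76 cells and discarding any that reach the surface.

That rule would probably discard all three. In a TCR-negative cell, α has no β to occupy it and the construct has no Cα to prefer, so rescue is nearly assured. What matters is how much pairing remains when those partners are available, and that could be several times less.

I also need to separate Cα borrowing from Vα replacement, which could change specificity. I will put a point mutation in each CDR3α and verify that, with Cα, expression survives while multimer binding disappears. Any binding regained with intact parental α must then involve the incoming Vα.

For both mutant and original, my plate needs the construct alone (A), with Cα (B), with α (C), with α and full-length β (D), and with α and Cα, both without and with β (E). Because α chains compete unequally, I will use the parental one and several unrelated human ones. Murinized versions would inflate pairing with our mouse Cβ. The β must be nonparental and from another Vβ family, or I could rebuild the original receptor or confuse the stain.

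I will measure cognate multimer and our own Vβ. CD3 would count ordinary αβ receptors, and Vβ in E includes correct assembly. From Vβ fluorescence I will calculate (D − A)/(B − A). This index has no validation or threshold, so I need replicates to tell whether the variants differ. I want a low value, little regained binding by the mutant, and strong binding by the original in E.

A clean Jurkat result still needs confirmation in primary T cells, using mutant plus parental α against mutant plus Cα. I will test function with a peptide titration and with targets that process the antigen themselves, because saturating peptide magnifies small amounts of replacement.

If replacement persists, I will try a disulfide joining Vα to the linker's C-terminal end, though Cα borrowing may remain. My report must say that the evidence behind this approach is limited and that passing does not demonstrate clinical safety.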